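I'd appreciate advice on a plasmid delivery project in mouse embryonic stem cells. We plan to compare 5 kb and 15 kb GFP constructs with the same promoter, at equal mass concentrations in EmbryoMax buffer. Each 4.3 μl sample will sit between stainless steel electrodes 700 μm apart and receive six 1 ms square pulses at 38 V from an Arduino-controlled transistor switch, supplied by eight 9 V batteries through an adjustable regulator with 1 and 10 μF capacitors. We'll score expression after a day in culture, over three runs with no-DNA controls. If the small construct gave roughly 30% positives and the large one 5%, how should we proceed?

I would first check whether the circuit can drive this load. Your chamber gives about 540 V/cm across roughly 6 mm² of electrode. Assuming saline-like conductivity, its resistance is roughly 75 Ω, so it draws about 0.5 A. The capacitors cannot sustain that for a millisecond, leaving the batteries and regulator to supply it. Fresh alkaline batteries in series provide about 72 V and should sag by only 5 to 10 V, which leaves ample headroom, although the regulator could limit the current. An oscilloscope trace across a loaded chamber would settle that. Still, both constructs receive the same pulse, and 30% positives shows that it permeabilises cells effectively. Some droop could lower both yields, but it is unlikely to be the main reason for a sixfold gap.

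The more relevant issue is that equal mass gives the 15 kb construct only a third as many molecules. Simple proportional scaling would take 30% down to roughly 10 to 11%. The remaining twofold difference is quite ordinary, since large plasmids cross the membrane and cytoplasm less readily and tend to cause more death after electroporation. Fewer copies also make cells dimmer, so some will fall below your GFP threshold.

I would treat the result as a working device with an expected penalty for the larger plasmid, partly due to copy number. Next, compare the constructs at equal molarity, using three times the mass concentration of the large one, and include an intermediate dose. Use concentrated, endotoxin-free, mostly supercoiled DNA so that the buffer composition stays constant, and score viable GFP-positive cells per input cell. Expect improvement, though probably not to 30%. If you need more, try modest changes in voltage or pulse length. If the aim is to obtain clones, 5% is already workable with sorting or selection, and I would not replace the electroporator on this evidence.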